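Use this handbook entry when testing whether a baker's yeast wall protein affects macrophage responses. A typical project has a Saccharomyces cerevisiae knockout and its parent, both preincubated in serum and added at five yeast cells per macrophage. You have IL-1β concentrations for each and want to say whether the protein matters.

1. Repeat the assay with and without serum coating, which can alter ingestion unequally and may itself reduce IL-1β.
2. Stain yeast in different colors before and after permeabilizing macrophages, and count those bearing only the second color. Despite equal input, extra internalized knockout cells could disguise weaker stimulation.
3. Measure IL-1β with and without cytochalasin D for every combination, confirming blockade by staining, because external yeast may also stimulate release.
4. Suspect masking when equal release accompanies greater knockout uptake and blockade lowers release. If confirmed blockade changes nothing, do not blame uptake.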